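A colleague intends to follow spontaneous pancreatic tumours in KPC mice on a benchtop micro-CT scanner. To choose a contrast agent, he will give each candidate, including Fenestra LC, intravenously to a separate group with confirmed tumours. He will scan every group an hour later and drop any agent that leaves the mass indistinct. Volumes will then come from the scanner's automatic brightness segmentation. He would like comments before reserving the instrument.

The shared one-hour endpoint could eliminate a useful candidate. On SARRP cone-beam CT, Fenestra LC shows vessels at that stage while primary KPC tumours remain hard to delineate. By 24 hours, it has accumulated enough to give them a blotchy brightness. An early negative therefore says little about its value the next day.

Because his scanner is different, he should use the pilot to confirm that this enhancement is visible there. A few mice need images before injection and again a day afterwards. He should then remove their tumours and image them next to liver, kidney and bordering tissue. The agent passes if the enhancement coincides with tumour and sets it apart from what surrounds it.

The segmentation also needs changing. A brightness rule could capture liver and spleen, which both enhance, while rejecting darker tumour. He should identify those organs anatomically and trace the full mass by hand.

I recommend reserving the instrument with a 24-hour session added, and rejecting Fenestra LC on no earlier evidence than that.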